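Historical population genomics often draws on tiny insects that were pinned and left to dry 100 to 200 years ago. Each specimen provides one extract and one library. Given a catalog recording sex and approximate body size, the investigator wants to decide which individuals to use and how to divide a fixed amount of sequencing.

Write recoverable DNA as starting amount multiplied by surviving fraction.

The first factor grows with mass, which suggests picking large individuals. The second may shrink with mass, because a thicker body plausibly takes longer to dry and decays meanwhile. If doubling mass cuts survival by more than half, the larger insect yields less. Starting amount also need not be limiting, as a 1 mg Drosophila male can give a good genome after two centuries.

It follows that, where preservation dominates, you should choose the smaller sex when the question allows and hold spare sequencing mostly for the larger.

To size that reserve, add the expected weak libraries across groups:

Weak libraries = Σ (specimen count × weak fraction).

For Drosophila, begin with one third to one half for females and a precautionary tenth for males. Here, weak means below 10× depth or 80% breadth.

This argument does not prove the mechanism, and experience varies among laboratories. Test the ranking with shallow sequencing, comparing insert length, mapping and duplication between sexes from the same collection, then update the fractions.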